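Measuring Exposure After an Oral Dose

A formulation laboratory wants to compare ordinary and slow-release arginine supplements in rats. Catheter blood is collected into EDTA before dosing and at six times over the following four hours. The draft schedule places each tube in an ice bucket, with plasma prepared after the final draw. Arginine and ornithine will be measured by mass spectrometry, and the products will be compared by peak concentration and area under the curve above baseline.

This schedule gives the baseline sample the longest wait and the last sample almost none. Any arginine lost during storage would therefore lower the baseline and reshape the curve.

Such loss can be severe. Mouse blood left on ice for around two hours may yield plasma with less than 20 µM arginine, against a usual level near 100, and more than 150 µM ornithine. Arginase is the probable cause, and neither EDTA nor careful drawing guarantees protection. The observation is preliminary, and rats may behave differently.

Centrifuge at every time point, directly after the draw. Remove and quick-freeze the plasma, log the draw-to-freeze interval, and keep it at −80°C. Precipitate proteins promptly upon thawing, because separation does not remove all arginase.

Before permitting any batching, divide samples from several rats per formulation. Process half of each at once and hold the remainder on ice for four hours. Batching is acceptable only when the discrepancy is small compared with the formulation difference of interest. A single correction factor cannot repair uneven losses.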